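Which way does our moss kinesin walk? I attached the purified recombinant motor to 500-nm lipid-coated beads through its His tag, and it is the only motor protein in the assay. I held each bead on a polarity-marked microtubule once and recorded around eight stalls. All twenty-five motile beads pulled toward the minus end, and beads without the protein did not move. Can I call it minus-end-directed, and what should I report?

Yes, provided your polarity marks are reliable. One-way stalls are ambiguous when beads might carry a mixture of motors, as they can after incubation with tissue extract. An opposing motor could then be facing away from the track, and finding it requires letting the bead tumble and placing it again. Your beads received a single purified motor, so any other face would present the same protein. One placement per bead answers your question.

First, verify the marking in a separate chamber with a known plus-end motor such as kinesin-1. Make sure your recordings span several microtubules, so that one mislabeled filament cannot determine the answer. Then confirm that the scored events show movement away from the trap center, a plateau, and detachment.

Assign one direction to each bead. Report that twenty-five of twenty-five motile beads moved minus-ward, along with the total tested, the number of microtubules, and the protein-free control. Use beads as your sample size, and describe the construct as minus-end-directed under these conditions.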